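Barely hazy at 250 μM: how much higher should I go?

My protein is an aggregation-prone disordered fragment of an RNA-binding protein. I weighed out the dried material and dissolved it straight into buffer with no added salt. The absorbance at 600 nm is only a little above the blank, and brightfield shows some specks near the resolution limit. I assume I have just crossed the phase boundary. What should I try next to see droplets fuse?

Try going down first. A faint haze does not place you near the phase boundary, because scattering depends on the size of droplets as well as their number. Sticky low-complexity fragments dissolved at high concentration can get trapped as very small droplets that scatter poorly, even far above saturation.

Mix some of your sample with an equal volume of the same buffer, then follow the image and absorbance for several minutes. If it turns cloudier or the specks grow, you were not short of protein. A sample that was barely above saturation should clear instead. Measure pH before and after, since acid left in the powder could contribute to the change.

One dilution may enlarge droplets without making them fuse. Find the lowest concentration that produces any, and make fresh samples in doubling steps from there, at matched pH and age. Keep the one where contacts most often end in merging.

Don't write the specks off as aggregates without checking thioflavin T and their response to dilution. This behavior is not established for every protein, but testing yours costs one aliquot.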